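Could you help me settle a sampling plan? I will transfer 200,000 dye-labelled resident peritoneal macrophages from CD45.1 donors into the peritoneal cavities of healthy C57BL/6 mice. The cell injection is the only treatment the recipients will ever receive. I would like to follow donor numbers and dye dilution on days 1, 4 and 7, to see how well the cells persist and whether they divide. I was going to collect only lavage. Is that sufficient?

Yes, lavage suits this experiment. I would add the omentum if you were pretreating with clodronate, because resident donor macrophages reach that tissue within eight days in depleted hosts. Your recipients have had neither depletion nor an inflammatory challenge, and in such animals very few of these cells go there.

Use a separate group for each day, keep the wash volume constant, and count live CD45.1-positive, F4/80-high cells with beads. Compare later counts and dye intensity with day 1. Go ahead with the three lavage collections you proposed.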